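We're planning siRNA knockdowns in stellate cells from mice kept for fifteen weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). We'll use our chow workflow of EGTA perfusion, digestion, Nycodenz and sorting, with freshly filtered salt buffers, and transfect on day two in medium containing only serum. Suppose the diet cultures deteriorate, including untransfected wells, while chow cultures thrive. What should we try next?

Such a failure would follow the donor, since the handling is shared and untransfected wells are affected. That directs attention to what comes in with the tissue. Disease can leave cells less robust, and it can let microbes settle where a protocol assumes there are none. Remaking solutions corrects neither.

Both possibilities apply here. CDAHFD livers yield enlarged, green-autofluorescent cells that appear to be stellate cells, crowded with droplets although fibrosis is usually associated with losing them. They are easily damaged, so expect about a fifth to be dead after sorting. These preparations can also be contaminated every time under precautions sufficient for chow, probably by intestinal bacteria already in the liver. You could waste a cohort adjusting transfection conditions, or decide wrongly that the cells cannot be cultured.

Look at the failing wells under high power, alongside chow and buffer-only wells. Bacteria in just the diet cultures would implicate the tissue, and liver 16S qPCR offers a further check. Sort through a 100 µm nozzle at 25 psi, choosing gates that give cells with distinct droplets.

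Above all, begin antibiotics at digestion, preferably from your very first animal. Every buffer after the EGTA perfusion, including those for the gradient and sorter, should contain penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Continue antibiotics in culture for both groups, and check that your transfection tolerates them.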